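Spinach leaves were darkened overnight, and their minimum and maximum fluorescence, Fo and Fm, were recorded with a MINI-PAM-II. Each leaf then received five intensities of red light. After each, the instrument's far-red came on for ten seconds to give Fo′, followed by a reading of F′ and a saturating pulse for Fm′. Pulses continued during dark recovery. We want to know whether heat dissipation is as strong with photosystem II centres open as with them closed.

Fo′ was read with the built-in far-red on, whereas Fo was not. That source can brighten the measuring light by a factor g.

To see the consequence, express photochemistry, P, and non-photochemical quenching, N, relative to basal decay. After photosystem I fluorescence is removed, competition between these rates gives:

Fo = Fm/(1 + P)

Fo′ = Fm/(1 + P + Nopen)

Fm′ = Fm/(1 + Nclosed)

Rearranging yields Nopen = (Fo/Fo′ − 1) × Fm/Fo and Nclosed = Fm/Fm′ − 1. Because P is large, Fo′ lies barely below Fo, so even slight brightening hides much of Nopen.

Therefore, measure g as the far-red on/off signal ratio of an inert fluorescent standard, and divide far-red readings by it. Then subtract the photosystem I signal from every reading, trying values around 30% of Fo, and apply the formulas.

The same equations supply a check. With centres reopened, Fm/F′ − 1 = P + Nopen. Regressing this on Nclosed for each leaf gives a slope estimating Nopen/Nclosed and an intercept near Fm/Fo − 1. Since F′ immediately precedes Fm′, relaxation cannot explain a slope below one.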